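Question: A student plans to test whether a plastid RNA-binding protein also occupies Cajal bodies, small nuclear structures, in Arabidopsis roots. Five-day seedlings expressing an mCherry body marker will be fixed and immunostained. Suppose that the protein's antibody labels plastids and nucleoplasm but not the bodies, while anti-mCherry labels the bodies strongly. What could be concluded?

Model answer: The inference compares one protein across different environments through a single binding reagent. Partners or modifications can conceal recognition sites in one environment only, lowering the apparent amount there. On blots, for example, one antibody underdetects the blood protein ApoE when it carries sialic acids, possibly because those sugars obscure its site.

Here the bodies might supply the concealment, so a resident protein could be declared excluded. This is only a suspicion in plants, but an antibody to animal p32 can overlook nuclear puncta despite staining mitochondria, nucleoplasm and cytoplasmic clumps.

Residence is therefore undetermined. Anti-mCherry demonstrates penetration, but says nothing about the target's epitopes. The student should express a GFP fusion that retains those epitopes and lacks the plastid transit peptide, then stain it identically with the same antibody and a far-red secondary. If GFP marks the bodies and the antibody tracks it, the original result supports "no detectable enrichment". If either condition fails, absence cannot be claimed.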